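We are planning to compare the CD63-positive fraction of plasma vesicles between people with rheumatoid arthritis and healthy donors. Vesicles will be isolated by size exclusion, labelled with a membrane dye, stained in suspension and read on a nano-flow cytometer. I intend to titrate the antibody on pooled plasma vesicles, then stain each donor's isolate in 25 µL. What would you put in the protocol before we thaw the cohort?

Compare 25 and 100 µL stains before committing any patient samples. In some melanoma vesicle preparations, one anti-CD63 antibody, and possibly others, reports about fourfold fewer positives when 1 × 10^7 labelled vesicles are stained in the smaller volume. Doubling it from 10 to 20 µg/mL gives no significant improvement, so a flat titration curve cannot validate your protocol. Whether plasma vesicles behave this way is unknown.

Count the dye-labelled vesicles in your pool by flow cytometry. Put 1 × 10^7 into each volume, preferably in triplicate, with anti-CD63 at 10 µg/mL. That means 250 ng in the small tubes and 1,000 ng in the large ones. Stain for 45 minutes at room temperature before fixation. Include matched isotypes, and wash and dilute all tubes alike.

Use that same vesicle count for every donor. In the melanoma system, input changes the CD63 percentage in 25 µL, and a similar effect here could make differences in yield look like disease. If the volumes agree, run the cohort in 25 µL. If the larger gives more positives, run everyone in 100 µL.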